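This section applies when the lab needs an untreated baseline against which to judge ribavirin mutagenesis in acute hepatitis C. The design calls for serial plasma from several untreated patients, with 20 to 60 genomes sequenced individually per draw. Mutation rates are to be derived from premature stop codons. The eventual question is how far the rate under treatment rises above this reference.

Set editing sites aside, then score each remaining identical stop once per patient, however many draws contain it. Such repeats do occur in acute hepatitis C and, at this depth, probably stem from single mutations. Scoring every copy could raise the baseline and mask a drug effect.

1. **Log each stop's position, patient, draw and neighbouring bases.** Repeats across draws are missed when samples are processed separately.

2. **Give editing sites their own rate.** Look for signatures such as G-to-A changes at tryptophan codons. At hotspots like those of APOBEC3 in HIV-1 cellular DNA, repeats are independent, and merging can cost over half the stops. Merge here only on evidence of descent, such as shared rare variants outside editing contexts.

3. **Multiply genomes sequenced by the typical rate of each repeated substitution.** This gives the copies expected by chance, which is tiny at ordinary polymerase error rates.

4. **Keep a repeat as one event if it is far above that figure and restricted to one patient.** A generally error-prone site would be expected to affect others too. Persistence between draws strengthens the case.

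5. **Analyse other repeats separately.** They may be hotspots, artifacts or coincidences, so they also need evidence of ancestry before merging.

6. **Divide events by the possible stop-creating substitutions summed over all genomes, excluding separated sites.** This gives an average rate per possible substitution, with numerator and denominator covering the same positions.

7. **Repeat the calculation with every copy included.** Nobody has established that the merged figure is more accurate. It retains reverse transcription errors and inherited stops seen once, so it probably remains too high in data free of editing hotspots.

8. **File both baselines.** A difference in counting could pass for a drug effect, so run the same checks on treated samples and compare merged with merged and unmerged with unmerged.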